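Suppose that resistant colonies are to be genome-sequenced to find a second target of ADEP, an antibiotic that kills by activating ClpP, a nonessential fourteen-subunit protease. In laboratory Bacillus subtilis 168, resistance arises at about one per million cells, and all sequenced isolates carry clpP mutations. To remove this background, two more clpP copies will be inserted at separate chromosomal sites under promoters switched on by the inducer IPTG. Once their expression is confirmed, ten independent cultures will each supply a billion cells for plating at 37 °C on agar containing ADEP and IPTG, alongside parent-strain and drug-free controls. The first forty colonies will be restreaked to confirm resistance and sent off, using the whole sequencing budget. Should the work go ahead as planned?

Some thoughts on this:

Three copies of clpP should defeat simple loss of function. If each fails at about one per million, independent loss of all three is negligible among ten billion cells. Losing IPTG induction could silence both added copies together, but the native gene would still kill the cell, so that route also needs a second event.

That arithmetic assumes the mutations are recessive, however, and ClpP subunits assemble together. With equal expression and random mixing, one altered copy supplies a third of the subunits, and the fraction of complexes with fourteen normal ones is two-thirds to the fourteenth power, about 0.3%. A merely inactive subunit may be tolerated, but one that joins the ring and blocks its activation could disable nearly the whole pool. At the parental frequency, these plates would yield ten thousand mutants. If just one in a hundred such mutations acts dominantly, I get a hundred colonies, or more with three genes to hit. I don't know the true fraction, but a small one could fill all forty places, and those colonies would pass both restreaking and the planned controls.

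Would a real second-target mutant even grow? It would still contain ADEP-activated ClpP, which is sufficient to kill it. Moreover, the survival of clpP mutants suggests that no independent target is lethal at this concentration. The screen could reveal something needed for ClpP-mediated killing, or altered drug entry or efflux, but it would probably conceal a separate target.

Taking the first forty also favours fast growers and siblings from a culture with an early mutation, wasting the independence of the ten cultures.

I would not go ahead as planned, since there is a substantial risk of spending the budget rediscovering clpP. Pick colonies across all ten cultures, and Sanger-sequence each of the three clpP copies before committing any isolate to genome sequencing. Only those with all three intact merit the expense, and even they are more likely to explain ClpP-dependent killing than to identify another target.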